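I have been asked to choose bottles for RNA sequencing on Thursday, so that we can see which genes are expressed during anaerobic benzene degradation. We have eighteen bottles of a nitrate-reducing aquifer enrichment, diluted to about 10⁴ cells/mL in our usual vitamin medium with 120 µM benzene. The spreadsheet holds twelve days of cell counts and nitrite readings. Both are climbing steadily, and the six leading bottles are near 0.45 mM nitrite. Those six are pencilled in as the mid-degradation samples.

Before harvesting, I need evidence that these bottles are degrading benzene at all. Dividing nitrite by 10 to 15 suggests that 30–45 µM is gone. After such a dilution, though, other community members can grow first, apparently on the vitamins, and make that much nitrite. Probably little or no benzene has been used, and I could end up sequencing vitamin consumers.

I will postpone the harvest and follow benzene by gas chromatography in every bottle, with nitrate and nitrite alongside. Uninoculated controls will reveal physical losses. Benzene-free and vitamin-free controls will test the vitamin explanation, which rests only on timing.

For each bottle, I will plot nitrite against nitrate consumed and watch for the slope to drop below one. I will harvest once benzene loss confirms that transition, grouping by fraction consumed, since bottles of equal age can be at very different stages. Slowing nitrite may well mark the bottles I want.

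I will also save DNA and multiply copy-number-corrected 16S fractions by total counts, to see whether likely degraders such as Peptococcaceae have increased.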